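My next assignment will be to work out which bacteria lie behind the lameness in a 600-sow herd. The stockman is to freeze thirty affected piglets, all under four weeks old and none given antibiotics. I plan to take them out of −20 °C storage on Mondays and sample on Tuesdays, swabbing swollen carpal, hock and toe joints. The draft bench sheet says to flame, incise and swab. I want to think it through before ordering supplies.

The first line of that sheet needs changing. If I only flame the skin of thawed piglets, I can expect mixed flora on about two thirds of the plates. With 70% alcohol beforehand, that falls by roughly half. The likely reason is that alcohol deals with skin organisms the flame misses, though better handling with practice may supply some of the gain.

This will be my sequence.

1. I'll thaw each carcass the day before and note which joints are swollen.
2. I'll disinfect the skin over the joint with 70% alcohol and move the bottle away from the burner.
3. I'll flame the site for 2–4 seconds.
4. I'll incise with a sterile blade and swab the synovial membrane, avoiding the skin edges.
5. I'll describe the lesions and take tissue for histology.
6. I'll record each culture's species, purity and amount of growth.

For comparison, I can sample a normal-looking opposite joint first, with the same preparation. It won't be a negative control. Most of these piglets have several arthritic joints, and over half of the normal-looking ones yield bacteria, whether from contamination or early infection.

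Growth alone therefore won't earn a diagnosis. Streptococcus dysgalactiae subsp. equisimilis is several times commoner in arthritic joints. Staphylococcus hyicus appears almost as often in normal-looking ones, yet can cause arthritis, so I'll look for moderate or profuse pure growth with inflammation.

I should still expect nearly a third of cultures to be mixed. If my tally stays well above that, I'll swab prepared skin just before cutting to look for survivors. If that is clean, I'll first try aspirating fluid immediately after euthanasia, although the benefit is unproven.

Today I'll order alcohol and sterile blades, and rewrite the sheet to read alcohol, flame, incise, swab.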